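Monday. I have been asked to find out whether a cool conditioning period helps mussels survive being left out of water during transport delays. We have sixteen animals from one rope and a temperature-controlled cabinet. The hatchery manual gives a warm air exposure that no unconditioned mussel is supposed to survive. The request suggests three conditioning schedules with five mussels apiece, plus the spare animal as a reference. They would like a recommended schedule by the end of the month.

What would I see if conditioning did nothing? That depends on the manual being right, and it gives no sample size. If n mussels were tested and all died, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n). For a single mussel that is 95%. So I cannot exclude half of mine living unaided, even with an extra hour in the cabinet.

The spare animal would not warn me reliably. Were it to die while three of five conditioned mussels lived, a one-sided Fisher's exact test would give 0.5.

I had better design for survivors. With mean survival p and difference d, I need about 16p(1 − p)/d² + 2/d per group for 80% power at two-sided 5% significance. For 50% against 90%, that means 26 each.

I will request more mussels. Failing that, I will keep one schedule, randomize eight against eight, expose them together, and explain that only a huge benefit would show. I will also fix a gill damage score now for both groups, since closing normally does not prove a mussel unharmed.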